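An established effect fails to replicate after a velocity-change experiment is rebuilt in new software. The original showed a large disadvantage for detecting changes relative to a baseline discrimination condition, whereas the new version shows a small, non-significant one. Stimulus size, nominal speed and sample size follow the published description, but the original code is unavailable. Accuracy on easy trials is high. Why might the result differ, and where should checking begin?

My best bet is that the rebuild defines the change differently or introduced an extra cue. High accuracy on easy trials excludes neither. I'd check in this order:

- Check whether change means the full step or the deviation from the mean. If the step straddles a constant comparison speed, the intervals' end speeds differ by only half the step. Full-step scoring then makes equally sensitive observers look about 1.4 to 2 times worse, and more if divided by starting speed. Rescore both ways, using (end speed − standard)/standard for comparison with baseline. A disadvantage only on the full step doesn't establish poorer sensitivity.
- Look for a position jump, dot refresh or dropped frame at the change. Log frames and run a zero-size change through the same code. If it's visible, fix the transition.
- See whether distance or average speed reveals the answer, and match the original's controls and timing.

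Compare each condition with its published value on the same scale. Better change detection suggests a cue, while worse discrimination implicates the baseline.

If your confidence interval includes the original effect, the replication may simply be inconclusive. Ask the authors for unreported settings, then power a rerun for a smaller effect.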